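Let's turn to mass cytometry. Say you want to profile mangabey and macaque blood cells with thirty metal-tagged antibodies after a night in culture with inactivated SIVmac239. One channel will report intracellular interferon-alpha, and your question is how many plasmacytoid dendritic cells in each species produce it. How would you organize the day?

Ordinarily you'd wait hours before adding brefeldin A, but no detector can see cytokine the cell has already released. Both species induce the message several hundredfold by 2 hours, and mangabeys shut it down sooner. Bench experience hints, without proving it, that late blocks lower staining and that waiting blood leaves mangabey cells far less responsive.

So stimulate promptly, add 10 µg/ml brefeldin at 2 hours, and stain at 18 with unstimulated controls. If the signal is faint, try 2-, 4- and 8-hour blocks on fresh and 4-hour-old blood from several animals. Claim deficiency only when fresh cells stay faint at the best block time.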